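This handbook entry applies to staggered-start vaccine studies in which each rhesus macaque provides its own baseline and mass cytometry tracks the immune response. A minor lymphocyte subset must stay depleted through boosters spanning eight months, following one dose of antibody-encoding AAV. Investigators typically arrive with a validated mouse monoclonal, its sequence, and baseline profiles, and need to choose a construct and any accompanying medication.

1. Put the unaltered mouse variable domains on rhesus IgG1-LS, because such chimeras can deplete for months and grafting risks affinity.
2. Deliver intramuscular AAV9 with three miR-142 target sites, which limit expression in antigen-presenting cells.
3. Omit immunosuppressants initially. They distort vaccine responses, and failures of heavily mutated HIV antibodies can exaggerate the need.
4. Treat the earliest animals as a pilot, because supporting evidence is slim and durability without SIV infection is unconfirmed.
5. Redesign if rising anti-drug antibodies accompany collapsing product and recovering cells, since a small rise alone can subside.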